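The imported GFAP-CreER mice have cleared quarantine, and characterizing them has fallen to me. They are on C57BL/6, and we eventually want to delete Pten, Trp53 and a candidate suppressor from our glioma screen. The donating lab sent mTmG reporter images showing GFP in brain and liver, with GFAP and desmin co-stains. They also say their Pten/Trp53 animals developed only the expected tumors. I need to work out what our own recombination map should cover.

Those images answer only whether the expected cells are labeled. My bigger concern is endothelium, which neither stain identifies. A GFAP-CreER driver can recombine in a small minority of skin endothelial cells without any vascular lesions following Pten/Trp53 deletion. Remove Ptpn12 too, and that minority suffices for nearly complete angiosarcoma penetrance. Our candidate might be similarly permissive. The evidence is limited to one largely FVB line, so I can't assume anything about these mice.

My plan therefore centers on the vessels.

1. I'll match the intended tamoxifen dose and age, and process uninduced reporters in parallel.
2. I'll cut all organs, including apparently negative ones. Skin from the face, extremities and perianal area takes priority as the likeliest tumor territory, and I'll take mediastinum too.
3. Every panel will gain CD31, with PROX1 to sort out lymphatics.
4. Most importantly, I'll choose fields by CD31 and only afterward look for GFP. Membrane GFP in a glial process can hug a capillary, so I'll settle each call with optical sections and nuclear ERG.
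5. I'll record GFP-positive endothelial cells over all endothelial cells for each location. An empty count of N cells still allows roughly 3/N at 95% confidence. Three hundred cells would leave 1% possible, so I'll aim for 3,000, spread over slides and mice to allow for clusters.
6. Should vessels be labeled, I'll look for ongoing expression with a Cre/CD31 double stain. I'll also ask animal care to flag dark skin lesions, which could end the experiment before gliomas appear.

If vascular growths eventually develop, I'll confirm the deletions by PCR and request histology with CD31 and PROX1. A malignant growth positive for the first and negative for the second would favor angiosarcoma. Repeating the deletion with Tie2-CreER would test an endothelial origin, although I'd expect a wider spread of tumor sites.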